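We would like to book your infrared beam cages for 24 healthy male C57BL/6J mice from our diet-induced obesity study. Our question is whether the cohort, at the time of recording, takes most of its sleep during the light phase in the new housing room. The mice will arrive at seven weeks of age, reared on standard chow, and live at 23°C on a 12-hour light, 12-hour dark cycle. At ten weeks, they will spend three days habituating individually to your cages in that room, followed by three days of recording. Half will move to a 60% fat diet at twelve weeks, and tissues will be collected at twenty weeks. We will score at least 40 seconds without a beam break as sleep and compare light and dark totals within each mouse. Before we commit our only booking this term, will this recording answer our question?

Beam cages measure stillness, so what matters is how well stillness stands in for sleep in your animals on the days we record. The 40-second rule is a well-established approximation for healthy young adult male C57BL/6J mice. I would be more hesitant with obese animals, which may spend longer lying awake without moving. But you record at ten weeks and introduce the fat diet at twelve, so every mouse in our cages will still be a lean, chow-fed young adult. Nothing that happens afterwards can affect those data.

Some quiet wakefulness will still be scored as sleep, as may grooming or feeding in one spot, and a few short naps will be missed. Those errors need not be equal by day and night, so comparing each mouse with itself won't cancel them entirely. However, mice like yours normally take about two-thirds of their sleep in the light, which puts several hours between the two totals. Scoring errors would have to be very large and lopsided to reverse that, and you aren't asking about sleep stages or fine bout structure, which would need EEG.

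Could the move itself mislead you? Three weeks on your lighting schedule is ample for recovery from shipping and for entrainment. A new cage disturbs activity most on the first day or so, which your habituation covers. Living alone at 23°C may alter the amount of sleep somewhat, because the mice cannot huddle, but it is very unlikely to move most of it into the night. And since our cages will sit in the new room, any stray light or daytime noise there will be part of what you measure, as it should be. Three full cycles in 24 mice will also show whether the pattern holds across days and animals.

So yes, I am confident this recording will tell you whether the cohort sleeps mainly in the light phase at ten weeks. Go ahead and book it as planned.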